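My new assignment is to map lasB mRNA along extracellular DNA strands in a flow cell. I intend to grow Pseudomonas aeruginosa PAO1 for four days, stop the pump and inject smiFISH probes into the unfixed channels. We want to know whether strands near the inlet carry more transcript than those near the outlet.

Most people would probe the matrix untouched. Yet in mature, unfixed static PAO1 biofilms, that leaves fibres without lasB signal, whereas partly digested fibres label and remain visible. Growth under flow may change both the benefit and fibre survival, so I will keep one untreated channel as a reference. Another will get digestion and sense probes, since comparable labelling there would bar an mRNA claim. For the map itself, I will start with 0.05–0.1 mg/mL DNase I for 30 minutes at 37°C, rinse gently and only then inject the probes.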